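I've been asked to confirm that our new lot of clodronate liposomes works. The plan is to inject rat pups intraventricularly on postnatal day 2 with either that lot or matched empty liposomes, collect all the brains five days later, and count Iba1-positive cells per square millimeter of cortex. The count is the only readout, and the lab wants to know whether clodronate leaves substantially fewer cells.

Do I need more than two groups? I know that empty liposomes aren't inert in two-day-old rats, because they lower the proportion of amoeboid microglia by the following day. That would matter if I were presenting those cells as having normal morphology. It could also matter if I were interpreting a later stress deficit, since the vehicle or the procedure might contribute to it. For that job I would want saline and uninjected animals under each rearing condition.

Here, though, everything ends with a cell count. I am asking whether liposomes containing the drug leave fewer microglia than liposomes without it. Both groups get the same particles, anesthesia and needle, so the comparison isolates what the clodronate adds. An Iba1-positive cell counts whether it has branches or not, and extra groups wouldn't change the verdict on this lot.

I'll keep the two groups, spread littermates across them, and count matched sections blind, with one value per pup. If density is substantially lower with clodronate, I'll approve the lot.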